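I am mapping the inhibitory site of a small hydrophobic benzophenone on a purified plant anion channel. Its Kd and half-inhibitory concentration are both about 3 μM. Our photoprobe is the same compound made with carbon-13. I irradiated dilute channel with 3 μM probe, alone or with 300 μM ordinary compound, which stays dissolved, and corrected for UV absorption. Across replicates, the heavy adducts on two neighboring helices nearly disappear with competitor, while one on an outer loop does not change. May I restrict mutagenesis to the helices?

Yes, the usual competition filter is appropriate. It can miss real sites when the probe is a chemically different analog that binds more tightly than its weak parent, or finds room beside it in the pocket. Your probe and competitor differ only in isotopes, so they have the same affinity for every position either can occupy.

With a shared dissociation constant K, the fraction of heavy labeling expected to remain is (1 + P/K)/(1 + P/K + L/K), where P and L are free probe and competitor. Your concentrations give 2/102, or about 2%. The helices behave as the inhibitory site should. The loop adduct reflects nonspecific labeling or binding much too weak to explain inhibition at 3 μM, and you can set it aside without further experiments.

Dock the compound near the two protected positions, using the inhibited conformation if you have it. Substitute the residues lining that pocket, confirm that each mutant still conducts normally, and compare its inhibition curve with that of the wild type.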